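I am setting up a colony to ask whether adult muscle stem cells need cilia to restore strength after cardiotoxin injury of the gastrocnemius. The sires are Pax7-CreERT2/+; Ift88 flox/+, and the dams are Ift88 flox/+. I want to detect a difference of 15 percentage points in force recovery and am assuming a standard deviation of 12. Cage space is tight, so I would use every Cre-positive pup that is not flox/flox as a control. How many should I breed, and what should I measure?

Change the control group first. Deleting a single Ift88 copy in these cells can lower ciliation and impair repair, so your Cre-positive flox/+ pups will be a partial-loss group.

They would make up two thirds of your controls. Call that share p, and call their fraction of the knockout deficit h. You would measure the true difference times (1 − ph). If h were 0.5, your 15 points would become 10, and you would need 2.25 times as many mice per group.

1. Compare Cre-positive flox/flox mice with Cre-positive +/+ littermates, and give both tamoxifen as adults. Leave heterozygotes out or keep them as a third group. Cre-negative pups retain both copies but cannot control for Cre effects.

2. Calculate n ≈ 16(SD/difference)² for 80% power at 5% significance. Your figures round up to 11 per group. Each required genotype is one pup in eight, so breed about 88.

3. Record tetanic force before injury and on days 7 and 14, expressing it relative to each mouse's baseline. Check your assumed difference in a pilot, because controls may not have recovered fully either.

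4. Isolate about 20 uninjured myofibers from each of at least four mice per genotype. Stain for PAX7 to find stem cells, detyrosinated tubulin for the ciliary shaft and FOP for the base. Require a shaft, since FOP remains when the cilium is gone. Score cilia as absent, under 1 µm or longer, and compare percentages per mouse.

5. If you keep heterozygotes, estimate h as (control − heterozygote)/(control − knockout). This is useful because the evidence for their deficit is limited and its size is uncertain. Keep them separate even if they do not differ significantly from controls, since a small sample can easily miss a partial defect.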